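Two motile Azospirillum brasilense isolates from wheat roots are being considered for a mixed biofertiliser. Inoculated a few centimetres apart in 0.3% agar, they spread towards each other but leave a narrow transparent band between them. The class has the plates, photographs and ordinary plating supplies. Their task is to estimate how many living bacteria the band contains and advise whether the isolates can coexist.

**1. Can the band's density be estimated from its appearance?**

No. Hazy agar can hide many cells, and swimmers may travel beyond visible growth. In Bradyrhizobium, gaps can contain around 10⁸ CFU/ml, and clear agar 4 mm outside a colony around 10⁷. Extrapolating a steep decline from a broth visibility threshold can miss the latter 100-fold. These are guides from one strain, so Azospirillum must be measured afresh.

**2. How should the class count it?**

Sample the band before any cloudy regions, using an uninoculated plate as the blank. Add 100 µl of agar to 900 µl of diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. Then CFU/ml equals mean colonies/(0.02 × total dilution).

**3. Does the band show that the isolates kill each other?**

It does not, because living cells may remain there with their growth and motility suppressed. Use live/dead staining and transfer some band agar to fresh medium, checking which isolates grow out, before calling them incompatible.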